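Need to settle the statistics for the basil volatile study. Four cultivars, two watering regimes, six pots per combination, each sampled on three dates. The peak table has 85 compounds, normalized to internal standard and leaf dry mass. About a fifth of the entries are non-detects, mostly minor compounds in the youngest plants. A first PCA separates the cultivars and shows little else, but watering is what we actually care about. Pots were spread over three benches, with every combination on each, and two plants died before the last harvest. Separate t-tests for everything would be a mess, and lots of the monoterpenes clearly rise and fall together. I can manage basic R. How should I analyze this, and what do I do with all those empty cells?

I'll fit one mixed model per compound in lmerTest: log(amount) ~ cultivar * watering * date + bench + (1|pot), with categorical predictors and unique pot IDs. The dead plants' earlier samples stay in, though I'll check whether watering killed them.

Non-detects mean below the limit, so zeros are out. For compounds missing under about 10%, half the detection limit will do. Up to about 50%, I'll use left-censored models (survreg, clustered by pot), normalizing each limit like its sample. Anything sparser gets analyzed as detected or not.

From emmeans I'll report watering fold changes with confidence intervals, applying Benjamini-Hochberg across compounds and splitting by cultivar or date where interactions warrant. Summed monoterpenes can be one headline response, and repeating the PCA after removing cultivar and date means should expose any watering pattern.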